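A frog oocyte given equal amounts of RNA for two potassium channel subunits, human β2 and mouse β3a, produces currents much like those with β2 alone. Yet β3a works well by itself. Nobody knows why β2 wins, but each channel has only four places to fill. A capable contender can look inactive when it has to share.

**Problem**

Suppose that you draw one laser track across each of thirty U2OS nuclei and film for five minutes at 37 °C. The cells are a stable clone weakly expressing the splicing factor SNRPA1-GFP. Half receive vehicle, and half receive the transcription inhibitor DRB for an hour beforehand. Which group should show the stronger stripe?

**Reasoning**

Two processes here depend on one stock. When one claims most of it, the other gives a small signal, however well it could perform alone.

| Role | Oocyte | Nucleus |
|---|---|---|
| Limited stock | Places on channels | SNRPA1 molecules |
| Dominant user | β2 | Splicing, probably |
| Masked user | β3a | Damage sites |

The tempting answer is vehicle, since DRB removes nascent RNA that the protein might bind. Competition alone can't tell you whether lost sites or released protein will matter more. For SNRPA1, the untreated trace is nearly flat and DRB reveals a stripe, so vehicle alone would wrongly suggest an inability to bind.

**What to remember and do**

A protein busy with its normal job may have too few free molecules to form a visible stripe. Compare vehicle with an hour of 50 μM DRB and, separately, 100 nM spliceostatin A, a splicing inhibitor. Include cells expressing two to four times more protein. Then photobleach undamaged nuclei, where recovery should be faster if the drugs really release it.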